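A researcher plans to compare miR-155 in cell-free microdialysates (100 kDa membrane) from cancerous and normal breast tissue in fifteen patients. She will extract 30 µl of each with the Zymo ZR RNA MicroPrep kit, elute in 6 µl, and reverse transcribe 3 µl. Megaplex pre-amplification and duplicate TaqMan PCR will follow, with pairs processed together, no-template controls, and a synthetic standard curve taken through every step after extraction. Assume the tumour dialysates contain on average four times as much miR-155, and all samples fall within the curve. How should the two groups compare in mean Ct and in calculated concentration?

Four times as much template means two fewer doublings to reach threshold, so I need to ask whether any step treats the two groups differently enough to disturb that.

I start with the column and tubes. Silica and plastic can retain some scarce RNA, and a 6 µl elution makes small volume losses noticeable. Pre-amplification adds its own variation. Could this hide or invent the difference? It would need a systematic recovery difference approaching fourfold, or very large scatter. If I allow a rough standard deviation of 0.5 to 1 cycle per sample, fifteen pairs give a technical standard error of about 0.2 to 0.4 cycles on the mean difference, well short of two. Processing pairs together also leaves little reason for losses to favour either tissue.

Next I consider what else the liquids do. The lysis buffer inactivates nucleases, and the washes remove most salts and perfusate components. Residual ethanol or guanidinium could inhibit reverse transcription, particularly with half the eluate going in, but a proper drying spin limits this and both groups share the exposure. Megaplex primers may amplify different microRNAs unequally, but she is comparing one sequence with itself, and her standards undergo the same reactions. With every sample inside the curve, I see no reason to expect serious compression.

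Finally, the standards skip extraction, so they cannot correct for RNA lost there. That lowers the absolute concentrations, but a shared fractional loss cancels in the ratio.

I expect the tumour dialysates to average about two cycles lower in Ct and about four times higher in calculated concentration. At 90% PCR efficiency the gap would be nearer 2.2 cycles, which the curve accounts for. Each reverse transcription represents 15 µl of dialysate, and she should report the resulting concentrations as uncorrected for extraction recovery.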